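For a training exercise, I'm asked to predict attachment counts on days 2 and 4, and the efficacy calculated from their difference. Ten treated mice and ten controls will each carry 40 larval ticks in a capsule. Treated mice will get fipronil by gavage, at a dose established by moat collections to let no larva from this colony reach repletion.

Uneven bait intake would be most people's concern, but gavage removes it.

I'm more interested in the use of a remaining amount to stand for a loss, since other gains and losses can obscure it. Receptor levels on immune cells in tumours can misreport shedding, probably because production and internalisation also shift. With ticks, lingering corpses and newly visible larvae conceal successful feeders, inflating efficacy.

There must be successful feeders to conceal, though, and this dose permits none. With no survivors and dead larvae staying attached, subtraction and replete recovery should agree.

I'll predict falling counts on controls, roughly steady counts of dead larvae on treated mice, and efficacy at or near 100%. The exercise can go ahead unchanged.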